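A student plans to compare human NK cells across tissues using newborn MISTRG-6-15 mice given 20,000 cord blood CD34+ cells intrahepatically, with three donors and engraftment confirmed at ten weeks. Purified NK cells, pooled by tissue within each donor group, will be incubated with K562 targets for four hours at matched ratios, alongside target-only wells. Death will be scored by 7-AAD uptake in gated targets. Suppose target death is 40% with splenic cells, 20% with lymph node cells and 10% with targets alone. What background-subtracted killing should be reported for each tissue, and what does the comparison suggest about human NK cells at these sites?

7-AAD enters cells with damaged membranes, so target-only wells measure spontaneous death. Specific killing is (sample − background)/(100 − background), giving **33% for spleen and 11% for lymph node**, or 30 and 10 percentage points by simple subtraction.

Could the mouse host have created this difference by distorting maturation? That would be a concern if the pattern conflicted with human biology. However, human lymph nodes mainly contain perforin-poor CD56bright NK cells, while the spleen has more cytotoxic CD56dim cells, so this is the expected direction. Provided it holds across the three donors, the result suggests tissue specialisation, with splenic NK cells killing roughly three times as many targets under these conditions.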